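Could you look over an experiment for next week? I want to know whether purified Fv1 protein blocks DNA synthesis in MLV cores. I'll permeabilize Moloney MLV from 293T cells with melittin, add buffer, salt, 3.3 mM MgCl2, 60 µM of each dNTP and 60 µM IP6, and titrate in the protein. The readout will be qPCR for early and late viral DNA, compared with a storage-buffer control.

Your mix has no ribonucleotides. Although they aren't substrates for DNA synthesis, these cores need them at millimolar levels to copy their RNA efficiently. As written, even your control will give a low yield and almost no products of about 1.5 kb, leaving Fv1 little to block.

Add pH-matched ATP to the master mix at a final 6.7 mM. If you would rather keep ATP away from your protein preparation, 6.7 mM CTP also gives full activity. GTP and UTP at that concentration won't do. They stabilize cores too, so ATP and CTP probably help through some other effect, which hasn't been identified.

Leave IP6 at 60 µM. More of it cannot replace ATP, and above 160 µM it strongly inhibits reactions containing ribonucleotides.

Before using any protein, run the supplemented mix with storage buffer, alongside a tube lacking dNTPs to measure background DNA. Once late products stand well above that background, titrate Fv1 with 6.7 mM ATP and an equal volume of storage buffer in every tube.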